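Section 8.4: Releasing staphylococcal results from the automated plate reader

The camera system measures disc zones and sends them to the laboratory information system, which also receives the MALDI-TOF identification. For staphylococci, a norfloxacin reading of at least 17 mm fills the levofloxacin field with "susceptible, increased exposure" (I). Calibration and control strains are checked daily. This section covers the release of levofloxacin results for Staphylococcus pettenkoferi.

1. Make the software check the species before filling the field. S. pettenkoferi normally gives about 36 mm, and resistant isolates can give 22–25 mm, so even a perfectly calibrated camera will pass them.
2. Block automatic release at 17–29 mm and order a levofloxacin MIC. This is the essential safeguard, because such zones are small for the species but do not prove resistance.
3. Consider an MIC at any diameter for bloodstream or bone infection, where errors cost most. Test below 17 mm if the drug is needed, because resistance may affect norfloxacin alone.
4. Apply EUCAST version 15, entering resistant above 1 mg/L and I above 0.001 up to 1 mg/L. If testing is unavailable, enter "not determined" with an explanation, so that nobody assumes activity.
5. Check conflicts by a second MIC method, since confirmed resistance replaces the automatic result.
6. Periodically export this species' zones, one isolate per patient, and plot them against MICs. The hold range is unvalidated and based on little evidence, so adjust its upper limit towards the lower edge of the main cluster.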